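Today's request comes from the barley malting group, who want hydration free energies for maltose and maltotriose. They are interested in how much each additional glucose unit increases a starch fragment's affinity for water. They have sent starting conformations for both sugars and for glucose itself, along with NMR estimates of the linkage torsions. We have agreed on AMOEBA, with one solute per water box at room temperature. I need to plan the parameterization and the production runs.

Most people would run Poltype2, accept the customary scaling of hydroxyl oxygen quadrupoles to 0.6–0.7, and trust errors to cancel between chain lengths. Here they accumulate. That scaling was tuned on small alcohols, and it already leaves glucose about 4–6 kcal/mol short of the usual hydration reference. At 0.7, each added residue loses roughly another 3 kcal/mol, which goes straight into the increment the group wants. So I will keep the oxygen quadrupoles at 100%.

First I will generate multipoles in Poltype2 with grid-based distributed multipole analysis, since my expected values depend on that scheme. Next I will read the final parameters against the unscaled ones, in case the reduction was automatic. If it was, I will divide each component of the affected quadrupoles by the factor used. I will not add scaling to hydrogens. The ring oxygen makes almost no difference, so the hydroxyls deserve my closest attention.

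For each sugar I need three free energies of switching interactions off, combined as ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water). I will run everything in triplicate and quote the spread, because bootstrapping would flatter the precision. Subtracting successive chain lengths then gives the increments.

Glucose will be my control. Its β anomer should land near −26 kcal/mol, and the mixture of 36% α and 64% β can be compared with about −25.5. That reference is shaky because glucose barely evaporates, so I will also look for about 11 hydrogen bonds to water, using a 3.5 Å donor–acceptor cutoff and angles over 145°.

Two limits belong in my report. Full quadrupoles leave α1→4 torsions displaced from NMR estimates, so I must check the linkages separately against the group's data. They also worsen diffusion in concentrated solutions, so nobody should reuse these files above about 0.5 mol/kg without validating them there.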